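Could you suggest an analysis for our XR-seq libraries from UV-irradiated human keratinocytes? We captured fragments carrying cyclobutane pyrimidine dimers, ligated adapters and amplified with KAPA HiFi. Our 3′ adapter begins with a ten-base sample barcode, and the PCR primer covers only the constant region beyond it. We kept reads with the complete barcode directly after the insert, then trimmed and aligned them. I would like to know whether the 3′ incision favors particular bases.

You can take the aligned 3′ ends as the incision positions.

Those ends become unreliable when fragments that missed 3′ ligation enter the data. KAPA HiFi can amplify such fragments from a primer annealed to insert bases resembling the adapter's start. Trimming then removes those bases, shortening the read and creating a false downstream motif. Your primer, however, does not supply the barcode. Every retained read acquired it through ligation, so the junction marks the fragment's real end.

1. Align with mismatches allowed, since cytosines in dimers can deaminate.
2. For each length, multiply the read count by the peak positional dipyrimidine frequency. Keep the range between the sharp drops, probably about 22–30 nucleotides.
3. Place each cut immediately after the last insert base, and retrieve the reference bases on both sides, respecting strand.
4. Compare their frequencies with those at background sites similarly spaced from dipyrimidines, and check that replicates agree.

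Keep reads whose downstream flank happens to resemble the adapter. Discarding them here would only remove genuine cuts.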